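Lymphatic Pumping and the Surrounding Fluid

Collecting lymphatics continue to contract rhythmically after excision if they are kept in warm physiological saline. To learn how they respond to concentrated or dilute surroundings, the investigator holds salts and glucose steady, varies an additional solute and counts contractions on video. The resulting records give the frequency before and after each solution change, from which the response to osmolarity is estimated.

The added solute must not itself alter the rhythm. Sorbitol fails this requirement: in rat diaphragm, substituting it for 33 mM glucose roughly halves frequency within ten minutes. Glucose can also inhibit, as 23 mM does in mouse popliteal vessels.

Begin, therefore, by comparing the intended glucose concentration with about 5 mM and selecting a non-suppressive level. Vary osmolarity with mannitol, after establishing how long it matches glucose-only controls at equal osmolarity. For rat diaphragm with 16.5 mM glucose, allow about 20 minutes altogether. Equilibrate without mannitol to preserve that time for measurement.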